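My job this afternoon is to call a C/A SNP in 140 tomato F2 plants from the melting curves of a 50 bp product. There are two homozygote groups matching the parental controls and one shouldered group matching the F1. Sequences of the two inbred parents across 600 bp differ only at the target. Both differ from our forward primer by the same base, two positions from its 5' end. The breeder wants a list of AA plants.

I should call the three groups against the controls as usual. A mismatch near a primer's 5' end would concern me if only one chromosome carried it, because that allele could lag and leave a heterozygote looking like the opposite homozygote.

These parents carry the same base there, however, so every F2 chromosome presents identical primer sites. Any delay affects both alleles equally and leaves their ratio intact. The single heterozygote shape fits that expectation. I will keep the primers and send the breeder the plants that group with the AA parent.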